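A microbiologist who counts equal numbers of plaques, the holes that phages make in bacterial lawns, with and without a defense gene will naturally assume that the gene does nothing. Yet it may slow phage multiplication considerably. Even a reduced brood is probably enough to make a hole.

Yeast researchers can be similarly misled when watching proteins enter compartments called peroxisomes. The carrier Pex7 is so plentiful that a transport mutant can deliver normally until the carrier is made scarce. In each case, the visible result demands only part of the system's capacity.

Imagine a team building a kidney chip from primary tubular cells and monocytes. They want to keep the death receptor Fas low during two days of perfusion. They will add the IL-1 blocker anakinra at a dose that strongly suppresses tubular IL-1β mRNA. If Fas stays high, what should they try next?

Here too, success is judged by an outcome that might run happily on leftovers. Fas corresponds to the plaque, and unblocked IL-1 signaling to the surviving progeny. Switching to another cytokine could mean abandoning the right target.

Two genes served by one receptor can need very different amounts of signal. In tubular cells, anakinra can reduce IL-1β mRNA tenfold with Fas untouched, probably because tens of picograms of IL-1β per milliliter induce Fas almost fully. The team should first chart Fas against IL-1β dose, diluting all the way to baseline. Next they should raise anakinra against a fully inducing dose that covers the chip's likely exposure, looking for a nontoxic concentration that holds Fas near baseline. If they find one, they should retest the chip with it. If they don't, IL-1 remains a suspect.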